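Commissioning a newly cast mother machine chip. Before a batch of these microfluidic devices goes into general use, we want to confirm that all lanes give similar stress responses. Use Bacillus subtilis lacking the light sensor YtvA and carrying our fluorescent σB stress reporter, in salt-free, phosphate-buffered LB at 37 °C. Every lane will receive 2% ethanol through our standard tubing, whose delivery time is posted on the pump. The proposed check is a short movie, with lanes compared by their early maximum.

Use the short movie and score the early maximum as proposed. In this strain and device, 2% ethanol produces a transient spike, so early frames contain the value you want.

Recording for many hours is necessary with a slow inducer. For example, 60 µg/ml mycophenolic acid takes these cells about three hours to reach half of a sustained signal, and must be scored on its plateau. Here every lane receives only 2% ethanol.

1. Grow the cells without stressor until growth is exponential, so that the lanes start from comparable baselines.
2. Make the ethanol up to exactly 2%. Dose affects the shape of the response, and 4% adds a sustained signal.
3. Switch the feed and add the posted delivery time to find time zero, since exposure starts on arrival.
4. Image every 10 minutes through the spike. Waiting hours to measure would miss it.
5. Omit dying or crowded lineages, which give false single-cell peaks.
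6. Subtract each lane's baseline from its peak mean, and release the batch if the lanes agree within your usual tolerance.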